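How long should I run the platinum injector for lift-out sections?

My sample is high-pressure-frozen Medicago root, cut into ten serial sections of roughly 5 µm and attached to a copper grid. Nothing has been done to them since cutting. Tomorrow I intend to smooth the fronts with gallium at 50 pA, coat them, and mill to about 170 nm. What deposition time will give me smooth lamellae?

Best answer: Use two depositions, about 20 seconds on the tops before smoothing and about 60 seconds on the fronts afterward. Their order matters more than their exact length.

As written, your plan sends the polishing beam through freshly exposed tissue. Bumps there are thought to become furrows in the front, and 50 pA will not prevent that. The coating inherits the defects, so the lamella thins unevenly and develops curtains.

Make the first organometallic platinum deposit with the grid face-on to the needle. Then turn the grid face-on to the ion beam and trim each front through the new cap, using a cleaning cross-section at 30 kV and 1 nA with a depth of around 4 µm. Tilt back to about 10° for the second deposit, and start thinning.

Injectors differ, so tune the times on a spare section until the cap lasts through polishing and a little front coating remains after thinning. Reports from different labs disagree on the benefit, so also put that spare in the cryo-TEM. Streaks starting at breaks in the platinum mean the face preparation or coating still needs work.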